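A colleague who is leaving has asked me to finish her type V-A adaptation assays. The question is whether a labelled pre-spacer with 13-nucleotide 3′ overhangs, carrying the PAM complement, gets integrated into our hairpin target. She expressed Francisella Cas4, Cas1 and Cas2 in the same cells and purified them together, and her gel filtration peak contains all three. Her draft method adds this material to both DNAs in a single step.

Long overhangs make me think about whether Cas4 will be able to cut. When these proteins are purified individually and then mixed, Cas1 can suppress Cas4, and the DNA needs a Cas4-only incubation beforehand. Her proteins, though, were co-expressed and co-purified. That form supports integration of untrimmed pre-spacers, so her single step is appropriate and I have no reason to prepare free Cas4.

I'll put about 10 nM pre-spacer and 150 nM hairpin into 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. The DTT matters because Cas4 is inactive without reductant. I'll add the complex over a short concentration series, starting with 30 minutes at 30 °C, then quench with EDTA and proteinase K.

Denaturing PAGE will separate half-site from full-site products. A protein-free lane will show the background, and a pre-trimmed substrate will check the integrase. If product appears, I can report integration, and I'll sequence the junctions before saying anything about orientation.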